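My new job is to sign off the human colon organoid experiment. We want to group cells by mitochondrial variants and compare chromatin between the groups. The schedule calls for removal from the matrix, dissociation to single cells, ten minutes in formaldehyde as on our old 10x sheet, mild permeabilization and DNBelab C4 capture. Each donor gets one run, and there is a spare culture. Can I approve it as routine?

What catches my eye is that the instrument has changed while the preservation step has stayed put. A treatment that ties molecules together holds a cell in shape, but may also get in the way of reading its contents. The old system's tolerance tells me little about the new one's.

For us, the ties would be formaldehyde crosslinks, and the reader would be the polymerase working after encapsulation. Obstruction is only a hypothesis, but C4 does recover mtDNA poorly from formaldehyde-fixed cell lines, at roughly 15% of fragments. If organoids do likewise, we could overlook distinguishing variants and call a diverse culture uniform.

So I want to replace formaldehyde with cold absolute methanol, which fixes without crosslinking. In cell lines on C4, it brings the share above half and raises transcription start site enrichment too. That is a narrow basis for predicting organoids, so the spare culture gets both treatments.

For the methanol portion, I'll use 1 mL, precooled, for 10 minutes on ice, spin at 300 × g for 5 minutes at 4°C, wash in cold PBS and permeabilize with 0.1% NP-40. I'll approve the switch if mitochondrial coverage rises while each cell still supplies several thousand unique nuclear fragments.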